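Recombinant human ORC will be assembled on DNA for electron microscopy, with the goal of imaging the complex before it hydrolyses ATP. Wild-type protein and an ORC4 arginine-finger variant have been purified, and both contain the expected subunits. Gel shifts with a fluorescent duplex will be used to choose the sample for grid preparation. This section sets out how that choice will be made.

A shifted band reports DNA occupancy, which an ATPase mutation can reduce for reasons other than lost hydrolysis. Yeast Orc4-R267A appears normal in mild footprinting conditions yet lacks the roughly sevenfold ATP enhancement of binding in stringent gel shifts. The corresponding human mutation raises the same concern, so choosing it by default could fill our grids with unbound protein.

Our leading candidate will therefore be wild type with ATPγS. In yeast this combination binds about as well as wild type with ATP, but we will verify that for human ORC.

Both proteins will be assayed below saturation in the imaging buffer with ATP, ATPγS or no nucleotide, the last pretreated with apyrase. An ORC1 Walker A variant will be prepared as a reference. Occupancy will be calculated from the single-complex band as shifted/(shifted + free) and scaled to wild type with ATP on that gel.

The arginine-finger variant will qualify only if it matches wild-type occupancy and ATP responsiveness. We will also measure ATPγS turnover over the interval between assembly and freezing.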